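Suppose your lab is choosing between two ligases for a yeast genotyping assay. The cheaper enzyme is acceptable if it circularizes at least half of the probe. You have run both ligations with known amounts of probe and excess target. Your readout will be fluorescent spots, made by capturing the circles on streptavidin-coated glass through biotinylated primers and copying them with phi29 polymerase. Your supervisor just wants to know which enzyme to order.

That purchase depends on one captured circle giving one spot. In standard buffer, the products spread into faint, ragged objects with several peaks. You miss some and split others, and you could reject a perfectly good ligase. So amplify in 15% PEG 4000, which makes them bright and round. Compaction oligonucleotides work far less well, and adding them to PEG gains you nothing.

First, capture for two hours at 37 °C in 5 mM Tris at pH 7.5, 1 M NaCl, 0.5 mM EDTA and 0.05% Tween-20. Save the unbound material and wash twice. Don't dry the sample on, or almost all of it will go undetected.

Next comes the step that matters most. Mix 15 µl of 50% PEG 4000, 5 µl of 10× phi29 buffer, 1.25 µl of 10 mM dNTPs, 1 µl of polymerase at 10 U/µl and 27.75 µl of water. Give it two hours at 37 °C, sealed and humidified, and wash twice.

Then stain for ten minutes at 37 °C with 100 nM detection oligonucleotide in capture buffer plus 10% dextran sulfate. Wash, and image three or more fields at 20×. Your total is the average field count times well area over field area.

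Now check yourself. For a reference sample, measure input and unbound circles by digital PCR across the ligation junction. The difference is what you captured, usually about half, and spots divided by that difference should approach one. Dilutions should give a log-log slope near one, from roughly 1 fM to 10 pM depending on your chamber. Any higher and spots merge. The 15% figure comes from one kind of slide, so on another, compare count, brightness and roundness at 0, 10, 15 and 20%.

Finally, divide total spots by your capture fraction, correct for dilution, and divide by the starting number of probes. If the cheaper ligase reaches one half, order it.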